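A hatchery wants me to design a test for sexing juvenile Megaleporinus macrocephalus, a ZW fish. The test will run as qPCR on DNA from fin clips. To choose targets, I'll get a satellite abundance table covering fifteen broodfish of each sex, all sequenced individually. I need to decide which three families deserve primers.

Is there anything wrong with simply sorting by female/male ratio? That can lose good FISH probes, because a microscope can distinguish equal amounts of a repeat at different places on Z and W. But this assay uses extracted DNA. Like sequencing, qPCR adds up target copies wherever they lie, so a family with equal totals in both sexes offers me nothing, however distinctive its chromosomal pattern.

I'll normalize the counts to library size, rank by female/male abundance, and favor families that are well represented in every female and scarce or absent in every male. Thirty separate libraries will show directly whether the enrichment follows sex.

For each target, I'll check primer efficiency on a dilution series and run a single-copy autosomal reference alongside it. I'll calculate ΔCq as target Cq minus reference Cq, expecting lower values in females. Known-sex adults will set the threshold, and a separate coded set will check it.

The usual ranking measures just what this test needs, so I'll design primers for the top three consistent families.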